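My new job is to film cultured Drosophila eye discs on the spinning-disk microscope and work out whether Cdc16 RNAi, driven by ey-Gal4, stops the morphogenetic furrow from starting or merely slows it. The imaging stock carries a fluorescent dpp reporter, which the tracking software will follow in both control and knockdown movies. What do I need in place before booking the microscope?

If I just film and tally, I could record "never started" for a knockdown that by itself only impairs progression. Every movie would contain the reporter, so anything it added would be booked to the RNAi. That is what happens with one dpp-lacZ line: ey-Gal4 Cdc16 knockdown discs form a poorly advancing furrow without it and no furrow with it, although reporter-only discs still form one. My fluorescent construct may behave differently, but good control movies won't tell me, because healthy discs can absorb a disturbance that weakened ones can't.

So I need a cross giving knockdown siblings with and without the reporter, reared at one temperature where the defect could still get worse. The tracker can't follow noncarriers, so I'll fix both groups, stain for Elav, and score furrow presence and the Elav-positive fraction of the eye field. A furrow and photoreceptors at the posterior midline mean that it started.

The noncarriers will define the phenotype. A consistent gap between groups would implicate the reporter or something inherited alongside it. I'll stain first and book the movies once the groups prove equally affected.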